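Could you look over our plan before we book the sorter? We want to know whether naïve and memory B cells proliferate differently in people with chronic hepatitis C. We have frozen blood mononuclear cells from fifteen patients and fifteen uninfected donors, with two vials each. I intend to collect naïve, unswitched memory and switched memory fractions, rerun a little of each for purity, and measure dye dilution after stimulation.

The most valuable addition is receptor sequencing for every donor. Your rerun shows that cells fall within the gates, but cannot tell you what they are, and unequal memory carryover could masquerade as altered proliferation.

An IgD+ CD27− gate applied computationally to CITE-seq data can be around three-tenths memory, and that proportion shifts with disease. Fluorescence-sorted naïve cells from healthy adults appear overwhelmingly unmutated. The gap is unexplained and experience differs among laboratories, so let your own fractions decide.

1. Sort conventionally with CD19, IgD, IgM, CD27 and CD38. Keep the mixed, memory-rich IgD− CD27− cells separate, and record your marker definitions.

2. Sequence receptors from an aliquot of each fraction before stimulation. Naïve cells should carry essentially germline IgM/IgD. Count mutations in each sequence, because isotype overlooks unswitched memory and a couple of substitutions do not prove memory origin.

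3. Calculate each donor's proportion of switched or substantially mutated sequences in the naïve fraction, and compare groups. Remember that plasmablasts contribute disproportionately to bulk reads. If the fractions are clean, keep your gates.

4. If contamination is evident, consider polygons around the dense population on CD20 versus CD24, then CD21 versus CD24. Retain CD20-low/mid, CD24-low/mid, CD21-mid events for naïve cells. Retain CD24+, CD20-low/mid, CD21-high events for switched memory, and CD24+ events for unswitched memory. These gates have only been evaluated computationally, and you should expect most memory contaminants in the naïve fraction to remain.

5. Pilot the yield in both groups before committing your second vials. Tightening loses many cells, including CD21-low populations that may matter in hepatitis C.

6. Compare contamination again afterwards, since refinement can leave its link with disease intact. If the groups differ, analyse proliferation with and without contamination as a covariate, or confirm the effect in single cells, before calling it intrinsic.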